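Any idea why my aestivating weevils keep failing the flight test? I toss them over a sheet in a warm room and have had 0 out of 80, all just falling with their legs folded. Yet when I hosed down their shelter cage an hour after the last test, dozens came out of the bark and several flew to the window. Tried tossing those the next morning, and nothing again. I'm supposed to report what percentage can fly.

Most likely the toss gives them no reason to fly and makes them play dead. Dormant beetles that can fly may ignore tossing yet take off to escape wetness. The ones at the window show that at least some can fly, so don't report 0%.

There are three explanations worth testing.

1. They fly to escape water. Some dormant darkling beetles do, and your hosing suggests it, though it's uncertain for weevils. Water could also be a rain cue that briefly rouses them.
2. Handling suppresses flight. Folded legs are a typical weevil response, so let them take off by themselves.
3. They only fly at certain times or in bright light. Test at the hour you hosed the cage, near the same window.

Try a wet tile first. Stand an earthen tile in a tray inside a mesh cage, clear of the tray walls, and half cover it with water so that flying is the way off. Put 20 weevils on the wet, exposed surface and film for two hours at about 25 °C, counting any that enter the water separately. Take them from throughout the shelter, since those that emerge first may be the best fliers.

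If few fly, assign 20 each to misted and tossed, dry and tossed, misted and undisturbed, and dry and undisturbed. Let them settle overnight on bark, mist immediately before testing, and run all four together. For the undisturbed groups, stand the bark, with an upright stick for launching, in an open tub inside the cage, coating its inner walls with Fluon or talc. If only the misted, undisturbed group flies, both handling and wetting matter. If none does, repeat the original hosing and vary the time of day.

Then run the best method, with a fixed cutoff beyond the slowest takeoff, on 50 to 100 weevils in several cages, removing fliers and giving the rest two more chances on later days. Report the cumulative percentage that flew under those conditions, with a confidence interval, as a minimum estimate of how many can.

If takeoff stays rare, dissect about 20 for full hindwings and developed flight muscles, and report that separately. Do this straight after testing, because some weevils rebuild their flight muscles as dormancy ends.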